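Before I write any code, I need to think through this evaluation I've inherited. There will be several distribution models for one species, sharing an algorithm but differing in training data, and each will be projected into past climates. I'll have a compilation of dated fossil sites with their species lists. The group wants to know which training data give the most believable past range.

A fossil list is whatever happened to be buried, preserved, dug up and identified, so my species could be missing from a place where it lived. That makes me want to exclude the shortest lists. Yet doing so also changes which places I test, and richer sites may be concentrated where the models already predict habitat.

For hartebeest against Holocene African faunas, such exclusion lowers specificity, AUC and the true skill statistic, tends to raise presence-focused scores, and leaves the differences among training datasets standing. Outside that system I should allow for a decline without counting on one.

So I'll use the exclusions to see how sturdy my comparison is. Thresholds will come from maximising sensitivity plus specificity on modern data, and each fossil will count in every time slice its dates overlap. After scoring the whole compilation, I'll keep the predictions untouched and tighten the minimum list length gradually, aiming initially for five to ten species. I'll log prevalence too, since it can lift precision by itself.

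The group will get the unfiltered scores, every filtered set, and a recommendation based on the differences that persist across them.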